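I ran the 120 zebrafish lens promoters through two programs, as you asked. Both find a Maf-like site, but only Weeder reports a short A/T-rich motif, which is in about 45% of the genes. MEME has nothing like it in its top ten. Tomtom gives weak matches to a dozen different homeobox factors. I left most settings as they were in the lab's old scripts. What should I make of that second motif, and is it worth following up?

It's worth checking, since the disagreement may just reflect backgrounds. Weeder uses genome-wide promoter frequencies, while MEME defaults to your input's composition, which can hide real A/T-rich sites in A/T-rich promoters. But such words can also occur in 45% of zebrafish promoters by chance, and they weakly match many homeobox factors.

- Check the old scripts first. Weeder's organism setting may be human or mouse, which would inflate A/T-rich motifs. MEME's minimum width could also exclude it, so try 6 to 10.
- Rerun MEME with a background from all zebrafish promoters. Recovery would explain the disagreement, but the motif still needs testing.
- Mask simple repeats, then use SEA to compare against dinucleotide-preserving shuffles and a few thousand non-lens promoters matched for GC content and length. Real enrichment may be modest.
- Look for conservation, a peak near the start site and proximity to the Maf sites. Drop it if neither these nor enrichment support it.

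If those hold up, mutate it in a lens reporter. Pitx3, Six3 and Pax6 are plausible lens candidates, though weak Tomtom matches cannot identify the factor.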